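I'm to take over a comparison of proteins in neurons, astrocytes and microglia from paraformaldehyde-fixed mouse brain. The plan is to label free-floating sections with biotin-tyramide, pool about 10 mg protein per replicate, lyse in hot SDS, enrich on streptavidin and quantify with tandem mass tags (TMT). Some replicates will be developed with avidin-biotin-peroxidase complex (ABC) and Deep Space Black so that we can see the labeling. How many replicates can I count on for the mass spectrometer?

I should plan on all of them. My instinct is to write off anything that has met avidin before a streptavidin capture, but that could throw away usable replicates. With this tissue, input and lysis, stained sections should give relative protein abundances similar to unstained ones. The evidence for that is slim, so my layout needs to let me see the agreement for myself.

That means staining one replicate in every group, including the no-primary control. If I stained only the neurons, I couldn't separate an effect of staining from cell type.

First I'll give the peroxidase-immunolabeled sections 30 minutes in 3 µM biotin-tyramide with peroxide in 0.1 M sodium borate, pH 8.5, followed by an hour's quench in 3% hydrogen peroxide. The replicates chosen for viewing get ABC for 30 minutes, at 10 µL of each component per mL PBS, then Deep Space Black at 2 µL per 0.5 mL buffer. Three 10-minute washes go between steps.

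From there, every tube is treated alike. I'll sonicate in 4% SDS, 1% sodium deoxycholate and 50 mM triethylammonium bicarbonate, and heat at 99 °C for an hour. After clarifying, I'll adjust to 10 mg/mL, reduce, alkylate and dilute to 2% SDS. About 9 mg protein goes onto 340 µL streptavidin-sepharose for two hours at room temperature. Then I'll wash the beads and digest with trypsin.

Each replicate needs its own randomly assigned TMT channel, since mixing stained with unstained material would remove my chance to compare them.

We have plenty of protein and are after broad differences between cell types. I'll book channels for every replicate, confirm that each stained one matches the unstained members of its group, and carry it into the analysis.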